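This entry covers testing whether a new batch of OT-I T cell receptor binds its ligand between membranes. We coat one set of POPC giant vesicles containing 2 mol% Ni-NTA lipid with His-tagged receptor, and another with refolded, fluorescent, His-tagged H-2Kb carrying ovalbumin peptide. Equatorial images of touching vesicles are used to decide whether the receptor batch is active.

1. Image H-2Kb vesicles alone at working density. Unlike many anchored proteins, labeled, refolded class I MHC can bind itself, making dead receptor look active.
2. Subtract background, then divide mean contact intensity by the sum of both free-membrane intensities. Overlap gives 1, so any excess measures self-binding.
3. Mark receptor vesicles with another color, because only mixed pairs test the receptor. Compare those pairs with the ligand-only value.
4. Repeat for every refold, because the evidence comes from one laboratory and the cause is unsettled.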